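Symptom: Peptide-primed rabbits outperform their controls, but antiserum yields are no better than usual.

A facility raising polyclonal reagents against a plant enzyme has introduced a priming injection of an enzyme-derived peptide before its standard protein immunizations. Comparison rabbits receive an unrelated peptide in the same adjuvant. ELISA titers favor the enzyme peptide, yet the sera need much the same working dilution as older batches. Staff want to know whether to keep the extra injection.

Add rabbits primed with adjuvant alone to the next run, alongside both peptide groups, and give all three the same protein immunizations. The present comparison cannot show which group moved. An unrelated peptide may lower the eventual titer by around threefold, making an ordinary response look improved. A clean homology search and a negative bleed after priming do not exclude this, and older batches differ in too many ways to serve as the baseline.

Analyze log10 titers by ANOVA with Tukey confidence intervals, then act on the pattern.

- If the enzyme peptide exceeds both other groups, priming helps and may be worth keeping.
- If it sits close to adjuvant alone and the unrelated peptide is lower, the control is suppressing the response. The gap gives no reason to keep the peptide.
- If the intervals are broad, withhold judgment until you have enough animals.

Test terminal bleeds against the unrelated peptide too, because reactivity can develop during the protein injections. The evidence for this effect is slim and comes from mice, so let your own three groups show whether it occurs in rabbits.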